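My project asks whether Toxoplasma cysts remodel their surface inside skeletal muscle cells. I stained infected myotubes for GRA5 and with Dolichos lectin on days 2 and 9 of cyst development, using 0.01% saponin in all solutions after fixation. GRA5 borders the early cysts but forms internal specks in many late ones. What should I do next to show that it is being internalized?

Rule out extraction first. Older cysts can lose peripheral GRA5 in saponin that younger cysts tolerate, which resembles internalization. This is known from fibroblast cultures, so test it in your myotubes.

At both ages, limit 0.01% saponin to one 10-minute incubation, then use only detergent-free solutions. Stain matching cultures your original way, since the short treatment will probably leave day-2 walls lectin-negative. Find cysts by transmitted light and compare the proportions with GRA5 borders. If the short treatment preserves late borders, your buffers probably caused their disappearance.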